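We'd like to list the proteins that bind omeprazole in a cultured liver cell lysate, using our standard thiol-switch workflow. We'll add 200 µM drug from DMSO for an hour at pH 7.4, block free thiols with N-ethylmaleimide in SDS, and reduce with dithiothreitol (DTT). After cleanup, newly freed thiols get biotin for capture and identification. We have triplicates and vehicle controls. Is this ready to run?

Notice that your method sees a modification only by taking it off. That makes the list depend on the linkage, and a linkage established under one set of conditions needn't form under another. Anything attached more firmly than expected becomes invisible, however many replicates you run.

Your release step suits the disulfide that omeprazole makes after exposure to acid. In a neutral lysate, a cysteine carrying some other adduct could stay covered, take no biotin and wash away. You would score a real target as unbound.

There is a specific reason to suspect this. Without acid activation, omeprazole-type drugs block cysteines of Giardia triosephosphate isomerase so that DTT frees no thiols and restores no activity, although it stops further reaction. The bond is probably between sulfur and benzimidazole carbon 2. The evidence is limited to that enzyme, and whether unfolding would let DTT work is unsettled.

Before committing the samples, run a pilot that detects adducts directly. Reduce drug-treated and vehicle lysates under your denaturing conditions, digest without biotin capture, and use tandem mass spectrometry to search for both benzimidazole-only and two-ring additions to cysteine. Include a purified candidate protein, since scarce adducts are easily missed in lysate. If any survive, describe the biotin list as covering reducible adducts only, and identify the others by their modified peptides.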